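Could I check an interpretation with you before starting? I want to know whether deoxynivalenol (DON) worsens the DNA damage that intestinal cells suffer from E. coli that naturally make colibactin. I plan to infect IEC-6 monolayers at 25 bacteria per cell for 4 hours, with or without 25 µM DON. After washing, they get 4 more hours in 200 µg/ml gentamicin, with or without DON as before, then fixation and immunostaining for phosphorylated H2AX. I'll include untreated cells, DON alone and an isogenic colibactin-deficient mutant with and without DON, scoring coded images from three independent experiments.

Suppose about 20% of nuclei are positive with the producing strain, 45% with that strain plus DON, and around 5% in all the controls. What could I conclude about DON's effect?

My first thought is that DON shares the medium with the bacteria for four hours, so it might raise the colibactin dose by changing their growth or gene expression. Subtracting the 5% background, the colibactin-dependent signal rises from 15 to 40 percentage points, which would take something like two to three times the exposure on a rough, simple dose-response model. But DON acts on the eukaryotic ribosome, and I see no reason for 25 µM to stimulate E. coli that much. It is also negligible as a nutrient, and washing and gentamicin end the exposure at the same time in both arms. Colony counts at four hours would check growth cheaply, but I think a higher dose is an unlikely explanation.

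Next I wonder about apoptosis, since DON causes ribotoxic stress and apoptotic DNA fragmentation also produces phosphorylated H2AX. Yet DON alone and DON with the mutant both stay at 5%, so neither DON toxicity nor its combination with ordinary infection accounts for the rise. Apoptosis specific to the combination would have to involve an extra quarter of the attached cells within eight hours. That should be conspicuous in the images as condensed or fragmented nuclei and a thinning monolayer, and colibactin typically causes arrest well before death.

So I would conclude that DON worsens the colibactin-dependent DNA damage reported by phosphorylated H2AX in IEC-6 cells under these conditions. Additive effects would give about 20% positive nuclei, so 45% is well beyond additive, and the mutant ties the excess to colibactin production. The experiment leaves open whether more lesions form or they are repaired more slowly, but the interpretation doesn't depend on settling that, and I would go ahead as planned.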